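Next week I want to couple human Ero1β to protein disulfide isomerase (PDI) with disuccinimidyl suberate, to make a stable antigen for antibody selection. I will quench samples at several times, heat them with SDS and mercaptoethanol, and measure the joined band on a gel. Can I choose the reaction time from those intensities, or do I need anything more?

You can use them directly. The linked band is only a minimum when you are measuring the natural Ero1–PDI disulfide, which PDI's resolving cysteine, Cys400, can release. Your reagent joins amines through amide bonds, and those survive both that cysteine and mercaptoethanol. The band therefore reflects your coupling yield, and you need no mutant. Include an untreated sample, load equal amounts, and express the joined pair as a fraction of each lane's protein. Take the earliest time at which that fraction levels off.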